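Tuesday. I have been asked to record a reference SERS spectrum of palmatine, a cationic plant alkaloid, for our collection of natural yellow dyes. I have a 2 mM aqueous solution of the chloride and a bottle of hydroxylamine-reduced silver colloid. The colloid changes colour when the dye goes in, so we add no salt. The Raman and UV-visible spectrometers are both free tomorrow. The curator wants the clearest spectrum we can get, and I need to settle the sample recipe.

My instinct is to use plenty of dye, but the dye is doing the aggregating, and the clusters it makes can matter more than the number of molecules present. Its relative berberine, on this kind of silver, is strongest near 1 µM, several times weaker at 10-100 µM and invisible at 0.1 µM. Perhaps too little leaves the particles charged, while too much reverses their charge and restabilises them. That explanation is unconfirmed, and I cannot assume palmatine peaks at the same dose.

Could I calculate a monolayer instead? The formula is c = Nπd²/a, with molar particle concentration N, diameter d and molecular footprint a. For berberine, uncertainty in N spreads the answer across the whole peak, so I will have to scan.

1. I will prepare 2, 20, 200 and 2000 µM stocks. Adding 25 µL of each to 475 µL of fresh colloid gives 0.1, 1, 10 and 100 µM.
2. I will measure each immediately after mixing, with identical settings, and integrate one well-resolved band.
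3. I will record extinction spectra at matched ages and look for the strongest aggregate band, which for berberine lies near 700 nm. The colour change I have already seen cannot guide me, because excess dye also produces aggregates.
4. I will refine around the winner. If that is 1 µM, I will try 0.3, 0.5, 2 and 5 µM.
5. I will repeat the spectra, treating differences of 5-10% as ordinary scatter.
6. I will normalise several bands to their own maxima and plot them against concentration. Matching curves would argue against the molecules simply reorienting.
7. If everything is weak, I will try less dye in fresh colloid before blaming the silver.

The reference spectrum will come from the best dose. I will note that salt, another coating or a real textile extract could shift or remove that optimum.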